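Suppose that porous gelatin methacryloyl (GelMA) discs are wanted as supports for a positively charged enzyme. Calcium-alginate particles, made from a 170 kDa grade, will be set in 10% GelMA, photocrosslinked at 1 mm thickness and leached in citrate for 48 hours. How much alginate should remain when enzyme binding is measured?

Removal here requires escape from a surrounding solid, and enclosed material often comes out incompletely. Coarsely ground kidney stones can likewise give negative cultures, probably because microbes stay inside the fragments.

The GelMA encloses the alginate, so an appreciable residue is possible. Being negatively charged, it could bind enzyme and inflate the capacity attributed to GelMA.

Dissolving alginate does not ensure that it leaves, probably because the network retains long chains. Shorten them first by stirring a 20 mg/mL solution at 80 °C for three days, then dialyze at 3.5 kDa and freeze-dry. The product, about 16 kDa, can clear small 1 mm discs within 48 hours. Since findings vary between laboratories, image the centers of pilot discs containing fluorescein-labeled alginate before and after leaching, with unheated alginate as a control.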